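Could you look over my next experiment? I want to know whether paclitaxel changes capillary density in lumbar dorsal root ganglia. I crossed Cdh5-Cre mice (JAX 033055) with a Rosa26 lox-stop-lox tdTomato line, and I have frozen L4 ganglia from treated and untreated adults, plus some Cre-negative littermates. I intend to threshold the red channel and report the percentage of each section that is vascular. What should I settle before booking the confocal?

First establish which cells are red. Although regarded as endothelial, this driver also recombines in nearly all lumbar dorsal root and nodose ganglion neurons, while sparing sympathetic stellate neurons. The promoter is probably active briefly in the embryonic sensory lineage, and excision is permanent. Your threshold would count neurons as vessels, so neuronal shrinkage could pass for capillary loss.

1. Stain sections from several untreated adults for NeuN and CD31.
2. Set background using your reporter-negative littermates, and confirm that vessels are red in the experimental cross.
3. Divide the number of red, NeuN-positive cells by the total number of NeuN-positive cells. Expect large, round, labeled cell bodies.
4. Measure density in both groups from CD31-positive tubular profiles. Reject thin red strands without CD31, which may be axons.
5. If you need a genetic label that spares these neurons, use Tie2-Cre (JAX 008863), remembering that it also labels blood lineages.

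The evidence comes from one strain and one Rosa26 allele. It probably applies to tdTomato, and your count will tell you.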